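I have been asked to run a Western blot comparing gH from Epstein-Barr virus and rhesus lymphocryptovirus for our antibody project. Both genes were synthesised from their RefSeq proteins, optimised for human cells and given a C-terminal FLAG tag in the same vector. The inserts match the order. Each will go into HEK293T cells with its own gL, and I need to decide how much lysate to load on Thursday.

My instinct is to load 20 µg each and expect similar bands. But matching the order only proves that the supplier copied the database correctly, and that matters here. RefSeq rhesus gH has three extra bases near codon 614, probably from an assembly error. The frame survives, but the protein gains a residue and changes several others, losing a cysteine and acquiring a proline. I should expect a much weaker rhesus band, and extra lysate won't repair the protein.

So the sequence comes before the gel.

First, I'll find the submission behind each RefSeq record, so that I don't count it as confirmation. Then I'll get independent sequences, including the long-read sequence from the same rhesus virus strain. Failing that, I would sequence the gene from source DNA.

Next, I'll align both versions with several gH homologues and read every difference, because a few wrong residues barely move percentage identity. I'm looking for mismatches bunched beside a gap, missing conserved cysteines and new prolines. At those sites I'll inspect the native DNA for a frame that slips and recovers. I'll rebuild with the version that both independent reads and conservation support, which for rhesus gH means the resequenced one.

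Then I'll express old rhesus, corrected rhesus and EBV gH together, keeping the vector and tag constant and supplying each with its gL. I'll load equal total protein with twofold dilutions and normalise unsaturated bands to a total protein stain. I have no fold change to rely on, so I must measure it.

If replacing that segment alone restores expression, it explains the deficit, although a lost disulfide remains an untested mechanism. Otherwise I'll check transfection, gL expression and solubility. The species may also really differ, even after correction. Thursday's blot will have to wait for the new construct.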